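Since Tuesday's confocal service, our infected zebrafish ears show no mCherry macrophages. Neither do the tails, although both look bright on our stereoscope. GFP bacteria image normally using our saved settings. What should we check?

My best bet is that the service altered the red light path, since the stereoscope shows the reporter is fine and GFP shows the confocal can image your sample. Saved settings can load normally even when the hardware configuration has changed.

Put a red fluorescent slide or a bright larva on the stage and check these in order:

1. Check the 561 nm laser (or your equivalent). Confirm that it is enabled and warmed up, then scan with only that line and the transmitted light detector. No image, when 488 nm gives one, points to the laser, shutter or coupling. Restart once, then call the engineer.
2. If light reaches the sample, check detection. Build a fresh mCherry configuration with a dichroic matching the laser, collection at about 580 to 650 nm and the detector switched on. If that works, resave your settings. Otherwise, try sending red emission to the detector that works for GFP.
3. Open the pinhole fully. If cells appear but vanish near 1 Airy unit, suspect misalignment and request realignment.

Send the facility these results and an image from before Tuesday, whose metadata will help identify changes. Meanwhile, a 543 or 594 nm line will excite mCherry if you have one, or a widefield microscope may give usable counts from fish already infected.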